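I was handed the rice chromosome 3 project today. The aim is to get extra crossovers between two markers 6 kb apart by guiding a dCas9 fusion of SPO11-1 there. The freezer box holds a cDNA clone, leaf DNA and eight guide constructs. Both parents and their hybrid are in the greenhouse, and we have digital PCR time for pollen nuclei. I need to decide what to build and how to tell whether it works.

If I rush, I could blame the locus for an inactive construct. The cDNA fusion probably won't function, so I'll amplify the gene from leaf DNA, introns included, and confirm that my fusion makes spo11-1 nulls fertile while dCas9 alone doesn't.

I could also miss a gain, since perhaps half my baseline calls will be spurious. I'll type a mix of both parents' pollen in parallel and subtract its recombinant rate from test and control before dividing.

Other groups' outcomes vary, so I'll believe an increase only after retesting heterozygous offspring.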